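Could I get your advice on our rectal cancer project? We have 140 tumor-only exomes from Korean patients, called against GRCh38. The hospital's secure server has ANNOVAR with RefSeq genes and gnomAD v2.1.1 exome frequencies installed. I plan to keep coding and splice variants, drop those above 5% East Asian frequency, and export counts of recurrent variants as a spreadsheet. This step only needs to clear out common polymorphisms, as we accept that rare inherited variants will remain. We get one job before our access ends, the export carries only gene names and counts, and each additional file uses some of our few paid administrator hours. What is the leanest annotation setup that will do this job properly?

Your variants start as GRCh38 coordinates and alleles, and RefSeq annotation for that build will pick out the coding and splice changes without difficulty. Tumor purity doesn't affect the next step, because you are filtering on population frequency. East Asian frequencies are also a reasonable stand-in for Korean ones at a 5% cutoff, so a Korean panel would mostly remove rarer variants that you have agreed to tolerate.

Each variant is then looked up by position and allele. gnomAD v2.1.1 was called on GRCh37, so its GRCh38 table is a liftover. Most sites convert correctly, but where the reference allele changed, or a region was added or rebuilt, a common polymorphism can have no matching record. It gets a blank frequency, and your filter must keep blanks because real somatic mutations usually have them too.

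Those sites are a small share of the exome, but counting recurrence concentrates them. A missed allele at 30% frequency would appear in about 70 of your 140 patients, ahead of any single KRAS hotspot. Once the export reduces it to a gene name and a count, you cannot check its position or filter it again. Discarding high counts afterward would endanger real drivers.

That makes one extra file worth the administrator's time. Frequencies called directly on GRCh38 close the conversion gap, and an exome table covers the regions you are keeping without the much larger genome download.

Have the administrator add just ANNOVAR's hg38 gnomAD v4.1 exome table. Run it with your existing RefSeq annotation, drop variants above 5% in its East Asian column, and keep those with no frequency before counting. I can't say how many false recurrences v2.1.1 alone would leave, but I am fairly confident the risk justifies this one file.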